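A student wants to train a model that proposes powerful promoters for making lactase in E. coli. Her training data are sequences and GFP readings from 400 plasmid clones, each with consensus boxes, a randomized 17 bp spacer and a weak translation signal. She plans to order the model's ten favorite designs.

1. What could mislead her model? Most variants may have died during cloning, despite weak translation. It would then learn a false ceiling from survivors rich in motifs that reduce transcription.

2. What should she do before training? She should run matched, replicated assemblies of her library, a poorly spaced version and a promoterless version, then compare colony yields and several dozen sequences from each.

3. Which outcome should delay her order? A library-to-control yield ratio clearly below one, or motif enrichment over the controls, suggests that her model would partly be learning survival.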